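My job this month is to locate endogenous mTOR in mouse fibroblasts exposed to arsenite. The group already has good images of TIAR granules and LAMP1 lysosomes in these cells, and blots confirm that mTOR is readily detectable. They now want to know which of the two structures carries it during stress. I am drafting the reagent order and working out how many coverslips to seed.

An mTOR antibody can be specific and still overlook a whole population of the protein. After arsenite, lysosomal mTOR shows up with Cell Signaling 7C10, but seeing it in granules takes another antibody, such as Santa Cruz sc-1549-R. If I simply bought the best-cited one, my purchase could decide our conclusion.

Both go on the order, then. Should the Santa Cruz reagent be unavailable, I'll test candidates raised against other regions of mTOR for overlap with TIAR in stressed cells.

Two rabbit primaries also mean twice the seeding. Each replicate needs at least four coverslips, comprising an untreated and a treated one for 7C10 plus LAMP1, and the same again for the granule antibody plus TIAR. I'll score each structure against its local cytoplasm, without using the two stains to rank which holds more mTOR.

I can't assume our fibroblasts will behave like HeLa cells, especially as the evidence is qualitative. I'll start with paraformaldehyde and Triton, and seed extra coverslips for mTOR siRNA to check for cross-reaction in the granules.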